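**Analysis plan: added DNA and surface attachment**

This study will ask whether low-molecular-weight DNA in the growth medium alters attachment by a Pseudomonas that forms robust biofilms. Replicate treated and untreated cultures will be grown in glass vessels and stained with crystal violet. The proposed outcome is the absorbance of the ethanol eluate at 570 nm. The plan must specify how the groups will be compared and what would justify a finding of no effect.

Elute every vessel a second time with acetic acid, and analyze both fractions as outcomes. In robust Pseudomonas biofilms on glass, low-molecular-weight DNA increases the stain remaining after ethanol while leaving the ethanol reading near that of controls. An analysis of ethanol alone misses this difference at any sample size.

**Measurement.** After 1 hour in ethanol with gentle shaking, the eluate will be read at 570 nm. All treated and control vessels will be drained, inspected for color and, whatever their appearance, eluted for 1 hour with an equal volume of 10% v/v acetic acid. That eluate will also be read at 570 nm.

**Comparison.** The treated-minus-control difference and its confidence interval will be estimated separately for each fraction. Raw readings will not be pooled, because absorbance depends on the solvent.

**Interpretation.** Crystal violet binds DNA as well as cells, so extra dye will be attributed to extra cells only with an independent count.

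**Decision.** A difference in either fraction will be reported as an effect on staining. A finding of no effect will require agreement in both.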